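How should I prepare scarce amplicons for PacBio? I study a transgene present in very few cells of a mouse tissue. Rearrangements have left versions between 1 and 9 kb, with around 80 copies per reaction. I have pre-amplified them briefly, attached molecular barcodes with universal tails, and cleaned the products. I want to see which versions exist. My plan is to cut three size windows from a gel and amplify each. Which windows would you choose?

Try keeping them together, because gel extraction sacrifices scarce molecules. Compounding guessed cycle efficiencies predicts that short products will swamp everything, but that is far too pessimistic for short, purified rounds.

Give all the tagged material ten LongAmp cycles with universal primers, extending for ten minutes at 65°C. Purify with 1.0× beads, elute in 30 µl, and move 10 µl into fresh mix. Complete four rounds. Expect bands across your range, whichever sequencer follows. Pilot this on your mouse DNA, and cut windows only if long versions detectable by limiting dilution go missing.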